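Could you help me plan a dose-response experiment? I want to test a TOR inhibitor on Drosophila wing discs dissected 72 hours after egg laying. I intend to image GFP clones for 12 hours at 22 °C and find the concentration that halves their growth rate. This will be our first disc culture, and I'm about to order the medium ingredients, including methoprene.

Most people would go straight to a dilution series and divide each endpoint by the solvent control. But if the controls stop growing partway through, that ratio can distort the drug's effect. Secure a growing baseline first.

Order adenosine deaminase (Roche 10102105001) and drop the methoprene. The enzyme appears to improve long cultures of discs this age, on the strength of bench experience, whereas methoprene brought no noticeable gain. Add 41.5 µl of a fresh 10 µg/ml dilution to 50 ml of an established long-term medium, giving 8.3 ng/ml.

Film solvent controls, segment clone volumes, and plot ln(V₂/V₁)/(t₂ − t₁) hourly. Healthy disc proper clones should double in roughly eight hours.

If they plateau, compare siblings with enzyme or its vehicle, in one medium batch on two days, at 8–12 hours. Keep the enzyme if it does better. If both stall, go through enzyme activity and dose, dissection damage, mounting, light exposure and base medium.

Once controls grow steadily, run every inhibitor concentration in that same medium and fit growth rate against dose.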